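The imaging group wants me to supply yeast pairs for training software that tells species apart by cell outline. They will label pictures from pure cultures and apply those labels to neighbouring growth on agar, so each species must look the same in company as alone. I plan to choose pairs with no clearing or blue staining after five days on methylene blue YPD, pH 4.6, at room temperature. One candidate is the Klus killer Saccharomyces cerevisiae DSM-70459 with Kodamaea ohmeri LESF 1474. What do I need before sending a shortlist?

What they need is stable shape, and my proposed filter measures inhibition and death. That named pair would pass it, yet the K. ohmeri lawn goes on to form a white halo enriched in elongated cells, with no detectable killing. Pure-culture pictures would misrepresent those cells, so that pair comes off the shortlist.

I'll use it as my clock instead. I don't know whether my other candidates respond late, so I'll keep all plates past day five, at least until this control shows its halo, and score white rings separately.

For any ring, I'll count elongated and normal cells against distant lawn across replicates. I'll check survival by plating 100 µL of each sample at 1,000 cells/mL on YPD and counting after three days. Where the toxin is encoded by a satellite RNA, a confirmed cured producer will show whether the ring depends on it.

A ringless plate earns only "no killing or halo by day N; cell shape not assessed." Since shape is the whole point here, I'll examine those cells too and send only pairs whose outlines match their pure cultures.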